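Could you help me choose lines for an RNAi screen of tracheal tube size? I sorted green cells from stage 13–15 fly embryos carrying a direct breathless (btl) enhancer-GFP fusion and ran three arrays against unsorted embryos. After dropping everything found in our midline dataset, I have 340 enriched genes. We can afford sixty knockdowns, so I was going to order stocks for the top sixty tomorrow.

Hold the order, because many of those genes may not be tracheal. The btl enhancer also marks amnioserosa, lateral ectoderm and endoderm, and your midline filter leaves all three in. Even trachealess may be only about twofold enriched. Image whole embryos at high gain, then compare sorted-to-embryo qPCR ratios for trachealess and markers of each glowing tissue. If they rise alike, repeat the sort with a validated, narrower label, or use your list only to nominate candidates. Spend your sixty knockdowns on genes that staining places in trachea.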